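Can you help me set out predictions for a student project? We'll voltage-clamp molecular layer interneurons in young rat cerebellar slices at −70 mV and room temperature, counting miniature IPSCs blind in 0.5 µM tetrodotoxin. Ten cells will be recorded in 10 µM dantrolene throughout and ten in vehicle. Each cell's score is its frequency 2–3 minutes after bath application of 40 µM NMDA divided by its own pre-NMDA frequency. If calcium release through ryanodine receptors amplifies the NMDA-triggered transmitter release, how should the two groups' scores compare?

In tetrodotoxin, miniature IPSCs reflect GABA release without action potentials, so their frequency mainly reports what the presynaptic terminals are doing. NMDA receptor activation raises terminal calcium and increases that frequency. If this calcium also opens ryanodine receptors, release from internal stores adds to the signal. Dantrolene inhibits that extra step while leaving the initial calcium entry available.

Dantrolene could also alter resting miniature frequency or size, since stores can contribute to spontaneous release. However, it is present during both counting periods, and each cell is divided by its own baseline, so a steady proportional change in release or event detection cancels. To hide the effect, it would have to suppress resting release proportionally as much as release during NMDA, whereas your hypothesis is that NMDA recruits additional store release. Miniature IPSCs in these young interneurons are also generally large, so a modest change in size would lose few events. The ratio is a suitable comparison.

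The dantrolene group should therefore have lower scores than the vehicle group. Vehicle cells should score clearly above 1, and dantrolene cells should be closer to 1, though probably still above it because calcium entry can drive some release without amplification. Purely as an illustration, that might be a threefold increase in vehicle against 1.5-fold in dantrolene. If ryanodine receptors contribute nothing, the two groups should show similar increases.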